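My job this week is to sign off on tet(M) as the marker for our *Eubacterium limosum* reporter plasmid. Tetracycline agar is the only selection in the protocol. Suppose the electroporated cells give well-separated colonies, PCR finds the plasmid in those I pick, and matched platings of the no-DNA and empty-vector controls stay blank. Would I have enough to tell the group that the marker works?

I should first compare the transformation with its controls, and in this case that settles it: plasmid-carrying cells form colonies, and cells without the marker do not. A related drug and finer dose steps become necessary when the first drug fails to separate them, as can happen with ampR on ampicillin plates in this species. That extra work guards against discarding a useful gene. With clean selection already in hand, there is no failure to investigate. I would record the dose and medium, approve tet(M) and carry on with tetracycline.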